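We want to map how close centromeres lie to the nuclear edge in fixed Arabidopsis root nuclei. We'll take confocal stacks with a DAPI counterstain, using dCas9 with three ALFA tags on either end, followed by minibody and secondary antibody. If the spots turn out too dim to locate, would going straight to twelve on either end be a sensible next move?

Best answer: You would be extrapolating from "more binding sites give more light", while loading those sites onto a working protein. That trend can reverse, possibly because the load eventually interferes with the protein's function. Here the protein is dCas9, and the jump to twenty-four tags would cost you a round of cloning and leave spots poorly separated from their surroundings.

Go to six on either end. With minibody and secondary, brightness tracks the total almost proportionally from three tags to twelve, so you should get about double your starting signal. Twelve on either end gives weaker labelling and extra background. Adding short linkers to your existing triplets won't measurably help either. Stain the new protein with minibody at 1:500 and secondary at 1:100, each for an hour at 37°C.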